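Purified Trypanosoma brucei S-adenosylmethionine decarboxylase (AdoMetDC) reportedly reaches its full activity with putrescine after preincubation for 2 h at 37°C, while the same treatment leaves activity without putrescine unchanged. The usual approach of mixing enzyme, putrescine and substrate and measuring straight away therefore risks underestimating stimulation, by an unknown amount. By default, preincubate the enzyme with and without putrescine, then start both arms with substrate.

**What is a workable recipe?**

Use 20–40 µM purified enzyme alone, or 0.05–15 µM of its heterodimer with the activating partner prozyme. A suitable buffer is 50 mM HEPES pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL bovine serum albumin and 0.005% (w/v) Nonidet P-40. Incubate with and without 4 mM putrescine for 2 h at 37°C, then add substrate. The minimum time needed is unknown.

**Does this mean that putrescine activates the enzyme slowly?**

That is possible but unproven. Warm incubation with putrescine could instead increase the amount of working enzyme, for example by maturing leftover proenzyme. Either way, report the preincubation conditions with your stimulation ratio.

**Which forms respond to putrescine?**

With both arms preincubated, putrescine raises catalytic efficiency about 20-fold for the wild-type enzyme alone and roughly 20- to 40-fold for some mutant heterodimers. These figures describe the effect of putrescine, not the gain from waiting. Even after preincubation, the wild-type heterodimer barely responds. At least one form with an N-terminal deletion responds only about threefold.

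It is unproven that every responsive form needs preincubation or reaches its plateau by 2 h. With other enzymes, activators or conditions, check the timing and the stability of basal activity before adopting the recipe. If basal activity decays, shorten the preincubation so that the loss does not inflate the ratio.

**Can I skip the wait?**

Assay your enzyme after either a brief warm-up or 2 h at 37°C, each with and without 4 mM putrescine. Keep the assays short and use one substrate concentration well below Km, since saturating substrate can hide a gain in catalytic efficiency. If waiting adds no activity with putrescine, drop the step. If it does add activity, keep it for both arms, and do not credit putrescine with any gain they share.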